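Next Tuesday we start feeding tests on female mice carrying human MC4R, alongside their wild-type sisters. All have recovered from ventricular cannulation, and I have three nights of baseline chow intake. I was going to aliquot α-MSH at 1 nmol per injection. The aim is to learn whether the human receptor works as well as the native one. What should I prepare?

Prepare vehicle and α-MSH at 20 and 100 pmol/µL, so that 2 µL delivers 40 or 200 pmol. A nanomole can make an insensitive receptor look normal, and so can 200 pmol, which here is your positive control. These doses are not firmly established, so first confirm in the sisters that 40 pmol is near the least that reliably curbs eating. Adjust it if needed, keeping the fivefold spacing. Then test the genotype-by-dose interaction. Weaker suppression at only the lower dose points to reduced sensitivity, while maximal suppression everywhere means you should dilute further.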